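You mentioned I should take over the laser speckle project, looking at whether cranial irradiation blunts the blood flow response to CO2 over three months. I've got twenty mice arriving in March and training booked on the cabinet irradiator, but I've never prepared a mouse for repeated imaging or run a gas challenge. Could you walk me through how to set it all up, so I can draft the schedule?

I'd image through intact skull, since craniotomy inflammation could confound the radiation effect. Allow about five months, and confirm now that your animal approval covers everything.

Spend weeks 1 and 2 acclimatizing the mice and practicing on spare animals with an experienced surgeon. In week 3, randomize ten mice to irradiation and ten to identically anesthetized sham treatment. A single 10 Gy dose with the body, eyes and mouth shielded is a reasonable start, though fractions model the clinic better. Check dosimetry beforehand.

I'd irradiate before implanting, because a fractionated course can cloud cemented acrylic windows, which neither shams nor baselines control for. This may not apply to glass or 10 Gy, but if you need pretreatment baselines or a one-week measurement, first check that irradiated windows stay as clear as shams in living mice for three months.

One to two weeks after treatment, scalp and weight permitting, implant both groups. Under isoflurane with analgesia, expose the skull and attach a coverslip and headbar with clear dental cement. Allow two weeks' recovery, then compare groups at one, two and three months after treatment.

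For each challenge, record five minutes of air, five of premixed 5% CO2 with 21% oxygen, and ten of recovery, at about 1 L/min. Use a 5 ms exposure and report percentage flow change, analyzed blind.

Light, consistent sedation at 37°C is easiest initially, but isoflurane dilates vessels, so ask the vet about a medetomidine-based regimen. Awake imaging avoids drug effects but needs two weeks' habituation. Monitor breathing, and photograph the skull every session, because clouding can mimic a blunted response.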